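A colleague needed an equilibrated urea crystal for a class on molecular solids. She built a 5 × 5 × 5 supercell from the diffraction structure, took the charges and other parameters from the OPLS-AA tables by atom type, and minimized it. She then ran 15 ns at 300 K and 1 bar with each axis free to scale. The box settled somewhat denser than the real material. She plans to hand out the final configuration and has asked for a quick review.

Her preparation is sound. The time to worry about a urea model labeled OPLS-AA is when it comes from LigParGen. That server calculates charges for each molecule, and for urea they are so much stronger that the result is effectively another force field. They are the likely reason its crystal collapses into a dense amorphous solid at room temperature, even though the minimized cell and cohesive energy look reasonable.

She assigned her charges from the tables, so that cause is absent. Tabulated OPLS-AA keeps urea's experimental packing under these conditions, at least over short runs like hers. There are no generated charges to audit, and the model she would use as a control is the one she has already run.

The high density can be read in the ordinary way. Common fixed-charge models overpack this crystal by roughly a tenth, sometimes more, and that alone is no reason to reject one. She should give the trajectory the usual look, note the density offset for the students, and hand out the configuration as planned.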